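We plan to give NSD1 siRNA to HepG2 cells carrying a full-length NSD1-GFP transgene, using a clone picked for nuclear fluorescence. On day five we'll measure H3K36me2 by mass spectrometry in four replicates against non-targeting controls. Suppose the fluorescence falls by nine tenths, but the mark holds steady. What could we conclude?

Most people would first worry about an antibody confusing methylation states, but mass spectrometry uses none.

I would look instead at the reliance on a familiar laboratory background, because such stocks differ from their reputations in ways that masquerade as findings. E. coli K-12 seems a blank host for attaching foreign sugars to proteins, yet its leftover sugar genes can hinder the process. Ordinary HepG2 has very little NSD1 mRNA, so a steady mark after knockdown can suggest redundancy when there was probably almost nothing to remove.

That false reading needs the target to be missing at the outset. Your clone makes it from a transgene, and you would be watching the protein disappear.

Read the result in the usual way, then. Report the treated-to-control ratio with its confidence interval. If that interval is narrow, conclude that these cells maintain bulk H3K36me2 over five days despite losing most of their tagged NSD1.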